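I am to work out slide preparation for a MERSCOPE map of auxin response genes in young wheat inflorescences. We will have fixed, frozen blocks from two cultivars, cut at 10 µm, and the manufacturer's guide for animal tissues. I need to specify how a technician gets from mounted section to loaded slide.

Whatever I write as the acceptance test will remove slides before anyone sees their data. If I take it from typical samples, it may require something that unusual but sound samples never have. Chromatin mapping has this trouble: fragile DNA-packaging particles yield short fragments, the standard size window discards them, and occupied DNA looks empty.

My size window would be the guide's instruction to clear until transparent. Young wheat stays visible even after about five days, probably because protease and detergent spare cell walls. The technician would report failed preparations while holding slides that could give good data.

So transparency stays out of my instructions. Before hybridization, we will photograph autofluorescence at 10× in the DAPI channel, photobleach for 3–8 hours in 70% ethanol, and photograph again at the same settings. Embedded sections will get one day of proteinase K at 47 °C, then wait one to four days in enzyme-free clearing buffer at 37 °C. On the run day we will recheck, adding 3 hours of bleaching if needed, and stain with DAPI and PolyT. With no established numerical cutoff, I will tell the technician to load once background has dropped and nuclei stand out.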